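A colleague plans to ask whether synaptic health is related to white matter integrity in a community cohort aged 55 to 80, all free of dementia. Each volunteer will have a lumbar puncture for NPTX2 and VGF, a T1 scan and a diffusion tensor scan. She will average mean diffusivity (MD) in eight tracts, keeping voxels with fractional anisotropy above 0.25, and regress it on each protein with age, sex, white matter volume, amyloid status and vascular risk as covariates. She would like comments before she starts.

Fit every model twice, once as planned and once with ventricular volume added, and report both. In adults like these, lower CSF NPTX2 and VGF go with higher MD, but the associations weaken once ventricular size is included, and most lose significance. Her precautions will not reveal this. The associations appear despite the anisotropy threshold and change little with white matter volume, Alzheimer's biomarkers or vascular risk.

The T1 scan supplies all she needs.

1. Measure each volunteer's total ventricular volume and intracranial volume.
2. Regress the first on the second and standardize the residual. Call this V.
3. For each protein and tract, fit the planned model, then refit with V in exactly the same people.
4. Tabulate both protein coefficients with confidence intervals. Where the original association is clear, add the attenuation, 1 − (coefficient with V / coefficient without V).

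She should judge by the coefficients as well as their significance. An adjusted interval that excludes zero means an association remains after accounting for ventricular size, though contamination from CSF outside the ventricles is still possible. A coefficient that shrinks, with an interval covering zero, means the association cannot be separated from ventricular enlargement. One that barely moves, with an interval covering zero, is an imprecise estimate.

She should not call a weakened association an artifact. Large ventricles might dilute the proteins while adding CSF signal to white matter voxels. Alternatively, neurodegeneration might lower the proteins, damage the tracts and enlarge the ventricles, so that adjustment removes real signal. Neither account is established, and the two fits cannot choose between them.

My recommendation is to go ahead, with both estimates side by side in the main results table.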